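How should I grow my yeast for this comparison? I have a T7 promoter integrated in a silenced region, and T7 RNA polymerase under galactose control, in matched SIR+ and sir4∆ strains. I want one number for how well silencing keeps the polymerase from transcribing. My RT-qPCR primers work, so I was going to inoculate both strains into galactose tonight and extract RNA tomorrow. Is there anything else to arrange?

**Best answer:** Use 2% raffinose tonight, starting from galactose-free plates. Silenced chromatin blocks this polymerase well at first but leaks under prolonged exposure, so growth in galactose can make protection of a hundredfold or more look like a few fold.

Tomorrow, dilute, regrow to OD600 0.7, take an uninduced sample and add galactose to 2%. Collect at 0.5, 1, 2, 4 and 8 hours. Divide the normalized sir4∆ signal by the normalized SIR+ signal. Quote the two-hour ratio, with its time, provided sir4∆ is then strong and SIR+ is still near baseline.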